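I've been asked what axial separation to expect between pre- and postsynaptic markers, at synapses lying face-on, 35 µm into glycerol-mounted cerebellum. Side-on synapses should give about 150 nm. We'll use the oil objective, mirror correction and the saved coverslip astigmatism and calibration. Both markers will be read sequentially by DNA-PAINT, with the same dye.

Chromatic offset would be most people's first thought, but one dye for both markers removes it. What catches my attention is that one distance is read from spot positions and the other from spot shapes, using a scale established at the surface. Shapes become less informative as residual distortion builds up, so that scale can shrink while lateral distances stay sound.

At 35 µm, uncorrected higher orders of spherical aberration will reduce ellipticity despite the glycerol. I should expect face-on pairs to read too close together, by an amount I can't guess, and we might mistake them for narrower synapses.

I'll ask for stronger astigmatism at depth before we collect anything. I'll simulate our point spread function at 35 µm, take out only the modes we correct, and vary the amplitude until the fitted wx − wy curve matches the coverslip one. We'll add that amplitude after optimizing the mirror, and verify it against stage steps scaled for focal shift. Only then will I compare face-on separations with 150 nm.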